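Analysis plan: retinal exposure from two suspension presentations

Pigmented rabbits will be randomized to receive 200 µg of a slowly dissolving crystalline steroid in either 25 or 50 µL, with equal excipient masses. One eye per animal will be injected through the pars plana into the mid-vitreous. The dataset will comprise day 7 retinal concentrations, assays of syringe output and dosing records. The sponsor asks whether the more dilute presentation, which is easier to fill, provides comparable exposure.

A standard equivalence analysis will be used. A severalfold advantage for a much smaller volume would be anticipated if the particles lay under the conjunctiva, where a spreading bleb may lose more drug to local blood vessels and lymphatics. These doses are deposited inside the vitreous, away from that tissue, so the plan assumes no such advantage.

Concentrations will be transformed to natural logarithms, with the animal as the unit of analysis. The mean difference, 50 µL minus 25 µL, and its 90% Welch confidence interval will be exponentiated to give a geometric mean ratio and its limits. The presentations will be called comparable if the whole interval lies within margins agreed before dosing. An interval that crosses a margin will be reported as inconclusive. Sample size will be based on those margins, pilot variability and an assumed true ratio of one.

All dosed animals with a valid tissue assay will enter the primary analysis. A sensitivity analysis will omit eyes with recorded reflux or misplaced injections. Syringe output will be summarized by group to confirm matched doses, and conclusions will be restricted to day 7.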